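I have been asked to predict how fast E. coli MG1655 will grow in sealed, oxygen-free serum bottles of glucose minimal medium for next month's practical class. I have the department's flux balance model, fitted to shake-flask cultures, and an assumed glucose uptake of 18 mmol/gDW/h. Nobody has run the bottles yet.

I must replace the aerobic ATP maintenance as well as closing oxygen, or growth could come out a third to a half too low. The total is about 70 mmol/gDW/h in fast aerobic growth, yet anaerobically it stays near 20 across growth rates.

I will set the growth-associated cost near zero, keeping building-block ATP, and the non-growth-associated cost to 20, then vary both. That total already includes protein polymerization, and my uptake comfortably exceeds the roughly 8 mmol glucose/gDW/h it consumes. Not every lab finds this pattern, so I will check growth and products in a pilot bottle.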